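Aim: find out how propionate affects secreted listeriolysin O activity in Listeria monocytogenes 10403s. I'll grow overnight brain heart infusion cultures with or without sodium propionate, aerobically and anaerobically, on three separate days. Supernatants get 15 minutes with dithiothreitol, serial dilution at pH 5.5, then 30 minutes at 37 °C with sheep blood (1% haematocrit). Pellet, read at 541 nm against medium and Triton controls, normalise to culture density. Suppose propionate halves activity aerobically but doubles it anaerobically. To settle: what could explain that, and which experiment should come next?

Let's start with what we measure, which is lysis per unit of culture density. Could propionate act on the assay itself? We dilute into a common pH 5.5 buffer, and dithiothreitol reverses oxidative inactivation, so carryover is unlikely to produce twofold effects in opposite directions. Spiking untreated supernatant with propionate would check that cheaply.

Growth history deserves more attention. An overnight supernatant reflects everything secreted minus everything degraded or inactivated, while we divide by just the final density. Propionate could alter both growth and final pH, and listeriolysin O stability depends on pH. For normalisation alone to explain our result, density would have to change about twofold, which we would see in the raw readings. Differences in protein survival are harder to exclude from one endpoint.

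Biologically, a reversal is plausible. Listeria respires in air and relies largely on fermentation without it, so propionate meets different redox balances and acyl-CoA pools, and can alter membrane fatty acids differently. Those changes could affect PrfA-dependent transcription of hly, the listeriolysin gene, or act later on secretion.

Our leading explanation is therefore an oxygen-dependent effect of propionate on listeriolysin production. Next we should measure hly mRNA by RT-qPCR in all four conditions at matched growth phases, alongside a supernatant immunoblot, haemolysis and pH. If transcript, protein and activity move together, we have regulation at the transcript level. If only protein and activity move, we look at translation, secretion or degradation. If activity alone moves, we look at inactivation of the secreted protein.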